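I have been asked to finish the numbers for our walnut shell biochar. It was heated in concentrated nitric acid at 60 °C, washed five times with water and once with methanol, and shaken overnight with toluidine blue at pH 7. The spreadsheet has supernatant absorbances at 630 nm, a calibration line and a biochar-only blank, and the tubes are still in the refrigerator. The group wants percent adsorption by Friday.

I should withhold the percentage until I have scanned the supernatants, blank and a dye-only control. Even well-washed char can leach fragments after this treatment, and they apparently bind dye, moving its band roughly 35 nm to longer wavelengths. Dissolved dye would then count as adsorbed, since the blank removes only the fragments' own color. If the blank-corrected peak and shape match the control, and dye added to leachate reads normally, I will use 100 × (control concentration − residual concentration)/control concentration. If the band has moved, I will report that this assay cannot quantify adsorption.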